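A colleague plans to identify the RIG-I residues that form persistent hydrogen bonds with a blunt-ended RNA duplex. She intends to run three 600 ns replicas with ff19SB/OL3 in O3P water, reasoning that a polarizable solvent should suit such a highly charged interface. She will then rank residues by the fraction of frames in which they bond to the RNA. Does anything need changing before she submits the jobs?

The water needs changing. Combined with ff19SB/OL3, O3P disorganizes some RNA-bound proteins within hundreds of nanoseconds, beginning at long loops and termini. The added motion resembles improved sampling, so a residue on an unraveling loop could be ranked as a fleeting RNA partner when its native bond is persistent.

Why would the water do this? Protein-water and protein-protein interactions may be out of balance. Alternatively, brief equilibration, 4 fs steps and unrestrained metals could cause or worsen the damage. The explanation is unsettled, but her choice does not hinge on it, because fixed-charge water preserves protein structure better.

OPC with matching ions is workable for her simple duplex. It still needs a reference, since microsecond runs in OPC disrupt some intricate RNA folds and the ribosomal L1 stalk's protein-RNA interface. She should add matched ff14SB/OL3 replicas in SPC/E and plot native protein, interface and RNA contacts over the whole of both sets. Repeated, lasting losses absent from SPC/E count as probable damage and call for direct inspection. She should switch to OPC and rank residues after making that comparison.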